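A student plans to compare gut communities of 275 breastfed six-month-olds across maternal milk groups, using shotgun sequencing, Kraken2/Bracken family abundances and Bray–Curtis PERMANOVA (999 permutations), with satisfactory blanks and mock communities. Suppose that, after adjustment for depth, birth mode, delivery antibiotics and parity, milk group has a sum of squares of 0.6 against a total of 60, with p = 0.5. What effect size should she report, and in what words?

She should report R² = 0.6/60 = 0.01, or 1% of total variation. Suitable wording is: "After adjustment for sequencing depth, birth mode, delivery antibiotics and parity, maternal milk group accounted for 1% of the variation in family-level gut community composition, with no evidence of an association (Bray–Curtis PERMANOVA, R² = 0.01, p = 0.5, 999 permutations, n = 275)."

R² is the term's sum of squares divided by the total. Even meaningless labels explain a little variation, and p = 0.5 means that about half the permutations fitted at least as well as the real groups. The 1% is therefore about what chance would supply.

Could pooling into families and emphasising abundant taxa have hidden something? Shifts among rare organisms or between related species could go unseen, but her question concerns broad composition. A few abundant families, such as Bifidobacteriaceae, Bacteroidaceae and Enterobacteriaceae, make up most of a breastfed infant's community, and this analysis captures their balance well. The result stands, and the words "family-level" state its scope.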